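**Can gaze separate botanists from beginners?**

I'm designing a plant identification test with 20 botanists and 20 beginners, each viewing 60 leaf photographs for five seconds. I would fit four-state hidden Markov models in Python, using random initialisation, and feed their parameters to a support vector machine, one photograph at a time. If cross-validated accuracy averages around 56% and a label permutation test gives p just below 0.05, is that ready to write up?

**Best answer:** You would first need to see whether the verdict survives refitting. With three-state models of two-second gaze on film stills, fitted in MATLAB's SMAC with HMM, scaled within condition and reduced to one principal component, seeds move mean accuracy by a few points and change whether weak classification is significant. Your setup isn't established as either vulnerable or safe. If it behaves similarly, your p value could depend on a lucky initialisation, which permuting labels won't detect because no gaze model gets refitted.

1. Keep scaling, any component extraction and classifier training inside the training folds. Never scale botanists and beginners separately.
2. Choose 10 seeds before seeing results, and redo every hidden Markov fit with each.
3. Save 2,000 permutations of expertise among people. For every seed, cross-validate with the real labels and all those permutations. Compute p as (1 + permutations scoring at least as well as the real labels)/2,001.
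4. If permuted accuracy lies well above 50%, look for preprocessing leaks, use fewer features and repeat.
5. Include median accuracy across photographs, tested against its own permutation distribution.
6. With matching verdicts and little spread relative to the margin over chance, report the ten runs and carry on. Failing that, inspect photographs scoring far below chance and list each run's mean accuracy, permuted accuracy and p.

**Comment:** If I do all that, am I guaranteed a stable answer for my leaves?

**Reply:** No. Training-only preprocessing closes a route for leakage, but the fits may still vary enough to matter. The ten runs reveal instability without curing it. Run them before drafting, and if they fall on both sides of 0.05, present every one and say the classification is fragile.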